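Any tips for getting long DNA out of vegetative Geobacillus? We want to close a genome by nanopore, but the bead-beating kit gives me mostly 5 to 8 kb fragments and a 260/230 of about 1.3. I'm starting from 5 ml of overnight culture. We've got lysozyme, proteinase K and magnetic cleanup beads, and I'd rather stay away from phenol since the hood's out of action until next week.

Swap the bead beating for lysozyme and proteinase K, then purify on your magnetic beads. I'd also use 5 to 10 ml of a fresh late-exponential culture, since Geobacillus often lyses or sporulates overnight.

Wash the pellet and resuspend it in 400 µl of 50 mM Tris, 10 mM EDTA, pH 8, with 5 mg/ml lysozyme. After 30 minutes at 37 °C, add SDS to 0.5% and proteinase K to 0.5 mg/ml, and hold at 55 °C for an hour. It should turn clear and viscous. If it stays cloudy, use fewer cells and double the lysozyme time. Include RNase A at 0.1 mg/ml with the lysozyme if you can borrow some.

From lysis onwards, use wide-bore tips and don't vortex. Spin out any debris, add 0.6 to 0.8 volumes of beads and invert gently for 10 minutes. Wash twice with fresh 80% ethanol and dry for only about 30 seconds, because overdried beads hold on to long DNA. Elute in 100 µl of 10 mM Tris at 37 °C for 30 minutes, or overnight in the fridge if the beads clump.

Your low 260/230 is probably guanidine from the kit, so it should improve. If it doesn't, repeat the bead cleanup. For a lysate too viscous for beads, salt out the protein with ammonium acetate at 2.5 M, chill and spin, then spool the DNA from the supernatant with 0.7 volumes of isopropanol and rinse in 70% ethanol.

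Aim for a 260/230 near 2 and reasonable agreement between Qubit and NanoDrop. With a ligation library, 50-fold coverage and a read N50 above 15 kb will usually span the rRNA operons and close the genome.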